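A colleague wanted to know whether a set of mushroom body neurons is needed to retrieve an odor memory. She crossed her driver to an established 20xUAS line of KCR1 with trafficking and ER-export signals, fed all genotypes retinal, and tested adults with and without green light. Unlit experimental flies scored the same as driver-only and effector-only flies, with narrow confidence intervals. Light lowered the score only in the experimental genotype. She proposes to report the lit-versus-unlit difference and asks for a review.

Her comparison is sound. It would mislead if the opsin disturbed behavior before activation, as strong expression with trafficking and export signals sometimes does. The unlit score would then already be low, and the drop with light would understate what the neurons contribute. That risk is why the bistable anion channel Aion, when it carries these signals, is best started at 5xUAS. An abnormal unlit score would call for excluding stray light and then, if the deficit remained, lowering expression.

Here, however, the retinal-fed experimental flies remembered as well as both genetic controls when unlit. There is no depressed baseline to shrink the effect. Her choice of line was also the standard one, because KCR1 is validated at 20xUAS and untested at 5xUAS. Rebuilding it with fewer UAS copies would take time and might weaken silencing.

She should keep the line and report the difference with its confidence interval, alongside the controls. The result supports a role for these neurons in retrieval.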